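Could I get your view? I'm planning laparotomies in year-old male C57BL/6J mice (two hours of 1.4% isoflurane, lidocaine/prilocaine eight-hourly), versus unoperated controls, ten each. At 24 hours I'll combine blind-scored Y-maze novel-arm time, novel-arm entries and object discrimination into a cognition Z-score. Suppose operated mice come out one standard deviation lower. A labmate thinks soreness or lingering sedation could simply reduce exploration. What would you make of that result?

I'll picture the day as the mouse has it. It breathes isoflurane for two hours, wakes within minutes, and exhales nearly all the drug over the following hours. It then spends the night grooming, feeding and moving around with a sore abdomen, interrupted by handling for analgesic, while inflammatory signals from the wound reach its brain. By 24 hours, I'd expect very little anaesthetic to remain, so sedation is a poor explanation for a full standard deviation.

Soreness deserves more thought, because local lidocaine/prilocaine eases the incision without covering all the deeper discomfort. Lifted into the maze, the mouse may rear less and walk somewhat less, although a day after a simple laparotomy it should be mobile and interested in new surroundings. Fewer trips would directly lower a raw count of novel-arm entries. But a slower mouse that remembers can still spend its time in the novel arm and favour the new object, and a discrimination ratio largely cancels total exploration. If entries alone drove an average of three Z-scores down by one, they would have to fall by about three standard deviations, or roughly two if the composite is restandardised. That would be conspicuous inactivity. Spoiling the other measures would require the mouse to barely leave the start arm or inspect the objects, including during familiarisation. I think either is unlikely, though mild slowing could add a little to the effect.

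I'd read the result as most likely a real early postoperative impairment in cognitive performance. To answer your labmate, I'd show distance travelled, total arm entries and total object exploration from the same sessions, along with each component separately and novel entries as a fraction of all entries. Reduced novelty preference with adequate exploration would support that reading. The conclusion applies to surgery, anaesthesia and aftercare together at 24 hours, and doesn't establish lasting decline.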